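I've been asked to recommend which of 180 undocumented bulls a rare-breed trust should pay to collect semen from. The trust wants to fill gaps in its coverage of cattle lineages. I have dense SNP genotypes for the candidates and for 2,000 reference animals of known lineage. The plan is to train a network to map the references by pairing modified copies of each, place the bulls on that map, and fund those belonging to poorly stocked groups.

A rushed shortlist could put bulls in the wrong lineages and spend the budget on ancestry already in the freezer. If I make the copies only by hiding markers, I risk something like four times the misassignments, however much I hide. Perhaps the surviving exact calls make each animal too easy to recognize.

So the shortlist depends first on flipping alleles. Every copy in every batch gets its own probability, uniform from 0 to 0.99. At that probability, a marker's 0 or 2 becomes 1, and its 1 becomes 0 or 2 at even odds. I shouldn't lower the ceiling to resemble genotyping error. Afterward I'll mask at a separately drawn rate and one-hot encode four states.

I'll train a small contrastive encoder with a three-dimensional, unit-length output and other cattle as negatives. Each bull's three nearest references will vote on its lineage.

The advantage is uncertain for closely related lineages. Before ranking anyone, I'll cross flipping and masking ceilings of 0, 0.5 and 0.99 over several seeds and score withheld references. Then I can compare the assignments with the trust's inventory.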